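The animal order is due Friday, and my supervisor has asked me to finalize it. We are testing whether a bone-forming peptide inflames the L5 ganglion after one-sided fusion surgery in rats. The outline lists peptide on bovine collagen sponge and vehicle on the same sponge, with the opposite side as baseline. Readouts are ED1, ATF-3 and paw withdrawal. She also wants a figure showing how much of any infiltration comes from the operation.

I can't make that figure from these groups. Vehicle minus the opposite side lumps the operation together with the soaked sponge, which can pull macrophages into nearby ganglia and nerves even when it seems to lie clear of them. I considered using ATF-3 to gauge the surgical share, but it can be equally high in rats with no sponge and fewer macrophages.

So I'm ordering a third group that gets the same surgery and no implant. Its excess over baseline is the bar she wants. Vehicle sponge minus that group gives an implant bar, and peptide minus vehicle gives a drug bar. I'll plot these separately for ATF-3 and for ED1 cells per area, counting the latter in ganglion and nerve.

I need enough rats for days 1, 3 and 7, since stopping early could miss the macrophages. Withdrawal timing and inflammatory transcripts will help me judge whether they do harm. Little is known about how sponge brands differ, so our own implant bar will have to tell us the size.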